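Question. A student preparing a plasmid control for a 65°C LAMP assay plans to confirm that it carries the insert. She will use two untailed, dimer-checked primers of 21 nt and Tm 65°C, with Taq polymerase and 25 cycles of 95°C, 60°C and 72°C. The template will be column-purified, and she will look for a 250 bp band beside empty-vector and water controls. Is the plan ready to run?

Model answer. Inhibitors from the bacterial culture are a common concern, but column purification deals with them.

The length and Tm recall LAMP's conventional F1c and B1c segments, which often perform better when both are trimmed from their 5′ ends to 12-17 nt. That tolerance probably arises because each folds onto its own strand, gaining stability that a two-strand calculation omits. It requires the pairing sequences to belong to one molecule.

This reaction is ordinary PCR with untailed primers. Each must bind a separate template, which is exactly the case that the calculation describes, and cutting them to a Tm near 45°C would impair annealing at 60°C. The plan is ready. She should keep both primers at 21 nt, run the stated cycles, and accept a 250 bp band that is absent from both controls as evidence of the insert.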